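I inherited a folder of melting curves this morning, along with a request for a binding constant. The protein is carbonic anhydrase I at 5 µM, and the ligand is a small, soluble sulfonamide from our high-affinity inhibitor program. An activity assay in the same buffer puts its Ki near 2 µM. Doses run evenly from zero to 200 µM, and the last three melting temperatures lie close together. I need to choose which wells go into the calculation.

Trimming those last wells would throw away good data. I would anchor at the first saturated point if a picomolar binder's melting temperature stopped rising at one equivalent, possibly through slow release. But this inhibitor is micromolar, and those wells are near forty equivalents. Evenly spaced doses naturally give shrinking increments because stabilization is roughly logarithmic.

I'll fit every well with the usual ligand-depletion model, fixing active protein concentration, unfolding parameters and binding enthalpy. Then I'll look over the residuals and send back Kd with its reporting temperature.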